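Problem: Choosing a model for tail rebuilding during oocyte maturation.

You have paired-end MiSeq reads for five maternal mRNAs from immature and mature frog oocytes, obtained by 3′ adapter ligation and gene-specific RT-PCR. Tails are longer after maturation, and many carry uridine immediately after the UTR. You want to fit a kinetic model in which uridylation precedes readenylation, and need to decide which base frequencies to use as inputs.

Background: These reads are the end product of ligation, priming, amplification, sequencing and trimming, each of which can shape the apparent tail. The workflow can report about as much uridine as adenosine at the first position even when other methods find little. Preferential recovery of short tails, homopolymer errors and residual UTR are possible causes, but none is established. A model fitted now could include a reaction that exists only to explain the library preparation.

Remedy:

1. Inspect the reverse transcription primer. Several terminal thymidines select for A-ended molecules, so the library cannot fairly measure a U-only intermediate.
2. Merge read pairs, verify each UTR end against the genome, and take everything from there to the adapter as tail. Calculate the U fraction at position i as tails with U at i divided by tails at least i bases long.
3. Most importantly, measure the same mRNAs at both stages without adapter-anchored, gene-specific PCR. Refiltering the existing reads cannot exclude their shared bias. Ribodepleted RNA-seq is an inexpensive option, and a few dozen junction reads per transcript and stage will tell roughly half from a few percent. Direct RNA sequencing needs no amplification but can miscall bases in homopolymers. Sanger clones retain any ligation and PCR bias.
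4. Tabulate the presence, frequency and location of non-A bases separately, with counts by transcript and method. Finding some mixed tails everywhere does not confirm enrichment at the junction.
5. Model only the features that agree. Include a uridylation-first step only if junction uridine replicates and individual reads show uridine followed by adenosine. If confirmation fails or is unavailable, omit the step and report the amplicon signal as possibly technical.

Limits: Do not rescale the frequencies, since validation is too sparse to supply a correction factor. The lengthening may still be sound. Confirm its direction by gel, and expect sequenced lengths to run short.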